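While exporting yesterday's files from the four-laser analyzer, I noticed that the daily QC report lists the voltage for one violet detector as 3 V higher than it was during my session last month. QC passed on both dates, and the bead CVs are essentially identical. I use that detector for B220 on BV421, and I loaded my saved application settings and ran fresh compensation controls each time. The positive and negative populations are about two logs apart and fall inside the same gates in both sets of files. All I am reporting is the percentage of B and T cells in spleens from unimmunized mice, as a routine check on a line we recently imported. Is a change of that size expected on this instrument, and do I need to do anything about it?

Yes, that is expected, and you don't need to do anything. Daily QC adjusts detector voltages to keep the beads at their target brightness, and 3 V on a detector running at several hundred is ordinary variation. Your application settings are designed to follow those adjustments, and you ran fresh compensation each time.

With QC passing, unchanged CVs and two logs of separation, your B and T cell percentages are comparable between sessions. Go ahead and export the files and report them using the same gates.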